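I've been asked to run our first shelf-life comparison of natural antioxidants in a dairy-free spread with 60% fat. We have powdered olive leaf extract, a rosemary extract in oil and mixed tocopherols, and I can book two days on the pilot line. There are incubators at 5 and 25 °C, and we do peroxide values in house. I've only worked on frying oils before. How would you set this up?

I'd make five batches: an untreated control, each antioxidant alone, and a repeat control. Run all five each day in a different order, using one oil lot without added antioxidants.

Start at suppliers' recommended doses, typically 200 to 500 mg/kg fat for tocopherols, checking active content and legal limits. Dissolve olive leaf in the water phase and the others in the fat. Some commercial extracts are far more acidic than their polyphenols suggest, so check beforehand whether yours lowers the water phase's pH. If so, match pH across batches, since acidity itself affects oxidation.

Fill separate tubs for every sampling. Test at day zero, then weekly at 25 °C for eight weeks and monthly at 5 °C through shelf life. Trust the chilled ranking, since warmth can alter the emulsion.

Unlike frying oil, spread needs its fat separated before peroxide testing, so freeze, thaw gently and centrifuge. Add blind sniffing, discard mouldy tubs, and taste fresh samples for olive leaf bitterness.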